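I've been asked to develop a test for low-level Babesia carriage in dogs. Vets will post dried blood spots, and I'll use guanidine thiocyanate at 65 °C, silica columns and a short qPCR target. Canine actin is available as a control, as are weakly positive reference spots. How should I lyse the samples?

My instinct is to extract for as long as possible. But driving a step harder can favour competing processes and reduce the useful product. Too much short linker makes some polymers soften more readily, probably because it forms rings instead of bridges.

My equivalent excess would be incubation time, and the cost could be carriers reported as clear. With sparse Plasmodium falciparum, overnight lysis in this chemistry can abolish detection while host DNA recovery improves. The cause is unknown, so I can only suspect it for Babesia.

I'll start at one hour and purify immediately. I'll compare two hours and overnight against that, with three weak spots each and duplicate reactions. The Babesia Ct will decide, because actin could improve while my target disappears.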